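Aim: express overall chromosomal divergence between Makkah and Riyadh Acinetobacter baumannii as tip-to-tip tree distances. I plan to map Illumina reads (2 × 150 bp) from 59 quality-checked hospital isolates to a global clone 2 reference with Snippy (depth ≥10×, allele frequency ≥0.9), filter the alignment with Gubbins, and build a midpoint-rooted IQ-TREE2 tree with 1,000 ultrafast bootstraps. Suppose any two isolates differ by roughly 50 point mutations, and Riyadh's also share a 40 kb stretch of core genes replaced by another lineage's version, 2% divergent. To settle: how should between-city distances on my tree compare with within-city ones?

The replaced stretch contributes about 40,000 × 0.02 = 800 differences to every Makkah–Riyadh pair. It adds essentially nothing within either city, since all the Riyadh isolates share it. Actual divergence is therefore about 850 sites between cities and 50 within them, a ratio of roughly 17.

One possible loss is at mapping. At 2% divergence, a 150 bp read carries about three mismatches, which Snippy's aligner handles readily. A few especially divergent patches might drop out, but most of the 800 sites should pass the depth and allele frequency thresholds.

The consequential loss comes at filtering. Gubbins identifies unusually dense clusters of substitutions and removes them to recover clonal ancestry. Fifty mutations across a chromosome of about 4 Mb amount to one per 80 kb, whereas the imported block has one per 50 bp, roughly 1,600 times denser. It will almost certainly be flagged, taking with it about 94% of the between-city differences. The remaining point mutations are, by the stated assumption, equally numerous within and between cities. Neither midpoint rooting nor bootstrapping can restore the missing distance.

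Between-city distances on the planned tree will therefore be about the same as within-city ones, equivalent to roughly 50 SNPs, with no long branch separating the cities. That describes clonal divergence but greatly understates the overall chromosomal divergence being sought. For that aim, calculate pairwise distances or build the tree from the unfiltered Snippy alignment, accounting for constant sites, which should give about 850 versus 50 differences. The Gubbins tree can be shown alongside, with the excess attributed to a single shared replacement rather than a long period of separation.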